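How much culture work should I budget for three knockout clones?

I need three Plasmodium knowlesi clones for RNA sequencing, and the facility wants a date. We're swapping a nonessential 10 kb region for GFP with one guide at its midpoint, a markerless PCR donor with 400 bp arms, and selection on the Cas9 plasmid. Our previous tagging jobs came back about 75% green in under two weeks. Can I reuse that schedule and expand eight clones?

Extend the arms to 800 bp first, because that largely sets your workload. Editing tapers with distance, and at 5 kb your present arms may yield only one positive in seven, requiring about forty clones to secure three. Longer arms should restore roughly half without another guide, making twelve enough. Allow two to three weeks for recovery, plus cloning and expansion. These estimates are tentative, so count green parasites after recovery before booking. Sequence only clones that have both junctions and lack the region.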